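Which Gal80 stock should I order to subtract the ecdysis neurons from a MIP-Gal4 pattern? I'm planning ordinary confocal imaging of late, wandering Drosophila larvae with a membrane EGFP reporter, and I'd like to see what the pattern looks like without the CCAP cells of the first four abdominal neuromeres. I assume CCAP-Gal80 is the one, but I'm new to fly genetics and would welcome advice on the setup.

Order Burs-Gal80 or Pburs-Gal80. CCAP-Gal80 is the natural guess, but with MIP-Gal4 in wandering third instars, some EGFP remains in exactly the cells you want gone. They are called CAMB neurons because they express CCAP, allatostatin CC, MIP and bursicon, and either bursicon-based line suppresses the reporter there. Why the lines behave differently is still an open question, so don't turn this into a general rule about co-expressed genes.

Set up two genotypes, one with driver, reporter and the bursicon Gal80, and one with driver and reporter alone. Dissect both at the stage you will image and co-stain with anti-EGFP and anti-MIP. Use the control to locate the CAMB cells. With Gal80 present, they should keep their MIP signal and lack EGFP in each of abdominal neuromeres 1–4, while your neurons of interest remain labeled.

Don't be alarmed if CCAP/MIP cells in neuromeres 8–9 stay green, since those don't make bursicon. For the four segments you care about, go with whichever bursicon line is easier to cross in.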